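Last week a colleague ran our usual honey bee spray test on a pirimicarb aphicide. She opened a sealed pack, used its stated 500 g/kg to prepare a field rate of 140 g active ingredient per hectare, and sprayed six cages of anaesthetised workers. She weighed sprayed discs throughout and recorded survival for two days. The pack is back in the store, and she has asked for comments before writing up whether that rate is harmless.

The discs establish how much liquid landed, but nothing here establishes how much pirimicarb it contained. Even sealed products can be about a quarter understrength or over a third overstrength. At the low end, she would have tested only 105 g/ha, and good survival would not clear 140. That range is only loosely established and cannot tell her what this pack holds.

She should have three representative portions assayed by validated chromatography against a certified standard, checking recovery and replicate agreement and repeating any surprise. She can then recalculate the spray concentration from her weighing record. Without saved solution, however, settling or a mixing error remains unchecked.

For a firm conclusion, she should repeat the test using the measured content and analyse the stirred solution sampled at loading. The rate to report is measured concentration (g/L) × measured deposit (L/ha), and it must reach 140 g/ha.

If no laboratory can help, she should seek the lot's certificate of analysis, describe her rate as nominal and test a higher one as well.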